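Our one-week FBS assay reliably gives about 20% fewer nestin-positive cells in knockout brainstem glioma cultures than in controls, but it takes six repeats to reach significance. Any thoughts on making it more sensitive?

If your line is H3K27M, your biggest gain may come from running much longer. At one week, both genotypes have flattened and can look similar. After two to three weeks of cell death, rare control cells can regrow floating spheres, while knockouts of a gene needed for stemness may form none.

Seed one million serum-naive cells per T25 in 10% FBS, return floating cells when feeding, and count spheres in ten random fields at weeks four to five. Stain spheres and adherent cells separately, because adherent controls can silence the target and resemble knockouts. Pilot this first, as some lines never regrow spheres, and check that the knockout grows well in stem medium.

Meanwhile, account for variation between runs. If the baseline wanders, an unpaired test wastes much of your power. Run the genotypes side by side, using a paired test on log percentages or a model with run as a block. Try this on your existing data, then fix the analysis before the next experiment.

Nestin declines gradually and persists in many astrocyte-like cells, so a positive or negative call loses information. Measure intensity per cell by flow cytometry or automated imaging, with identical settings and a few thousand cells per sample. Average three or four wells per condition, counting each independent run as one replicate. Adding SOX2 or OLIG2 alongside GFAP may separate the populations better.

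If the knockout differentiates faster, controls could also be catching up by day seven. One pilot sampling days 0, 3, 5, 7 and 10 in 1% serum and your usual concentration should show where the early gap is widest, and day 0 tells you whether the knockout simply starts lower. Confirm the chosen condition in fresh runs. Keep to one serum lot, start from similarly sized spheres, and record final cell counts, because density alone can change nestin.

If the gap stays small, try returning equal numbers of viable cells to sphere medium after serum, in a limiting dilution from about 200 cells down to one per well, with at least 12 wells per dose. Scoring takes another two weeks or so, but it tests loss of self-renewal directly.

The true effect at one week may simply be 20%, in which case six repeats is quite reasonable. Use your current variance to set the number in advance, because adding repeats until the result is significant inflates false positives.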